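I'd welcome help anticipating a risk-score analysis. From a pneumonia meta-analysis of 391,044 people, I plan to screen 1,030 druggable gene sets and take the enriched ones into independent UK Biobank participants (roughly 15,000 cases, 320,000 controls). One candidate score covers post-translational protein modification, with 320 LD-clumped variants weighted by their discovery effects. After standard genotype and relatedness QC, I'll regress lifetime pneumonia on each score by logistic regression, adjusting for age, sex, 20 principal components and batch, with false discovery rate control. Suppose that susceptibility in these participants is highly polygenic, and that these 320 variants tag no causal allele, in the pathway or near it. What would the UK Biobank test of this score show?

Your score can predict pneumonia in new participants only if its variants correlate with something that affects risk in those people. High polygenicity is a natural worry, because an arbitrary set of 320 variants will often tag some causal alleles and predict weakly without its pathway being special. Your supposition removes that route, however. Causal alleles elsewhere contribute nothing systematic unless they correlate with the score, and long-range correlation from assortative mating should be negligible for this trait.

Selection from 1,030 gene sets will inflate the discovery evidence, but those weights then reflect sampling noise that does not recur in independent participants. Your discovery sample would have to overlap with UK Biobank for that noise to carry over.

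Residual population structure could also produce an association, but it would have to bias the discovery weights and align with pneumonia risk in UK Biobank after adjustment for 20 principal components. With your case numbers, nominal significance needs an odds ratio of roughly 1.017 per standard deviation. Confounding of that size is unlikely for a small score after standard ancestry and relatedness QC.

You should therefore expect a null result, with an odds ratio near 1.00 per standard deviation, a 95% interval extending roughly 0.016 either side, and essentially no added variance explained. There is about a 5% chance of nominal significance and a smaller chance of surviving false discovery rate control, so the score should fail to replicate.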